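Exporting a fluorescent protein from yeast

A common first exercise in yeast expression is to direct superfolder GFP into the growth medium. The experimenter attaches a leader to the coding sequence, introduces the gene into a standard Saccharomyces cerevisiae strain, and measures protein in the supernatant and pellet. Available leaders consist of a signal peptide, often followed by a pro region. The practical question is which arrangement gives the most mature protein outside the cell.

Begin with the Ost1 signal peptide joined directly to GFP through a cleavable junction, without a pro region, Kex2 site or spacer. The α-factor pro region benefits this protein largely by assisting posttranslational passage into the endoplasmic reticulum (ER). Behind cotranslational Ost1, that assistance is redundant. Including it speeds ER export yet lowers yield, with greater Vps10-mediated delivery to the vacuole. The penalty depends on the host, and the same hybrid performs well in Pichia pastoris.

Assess single-copy integrants by immunoblotting both fractions, noting band size as well as intensity. Image cells before elaborating the design. Cytosolic signal reveals failed entry, and vacuolar signal, confirmed with FM 4-64, reveals diversion. ER signal alone warrants no change. Diversion can be reduced by deleting Vps10 domain 1, provided carboxypeptidase Y remains inside. At constant synthesis, an F-fold recovery indicates a former loss near 1 − 1/F.

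Published experience is uneven, so confirm the choice at the intended expression level. For any other cargo, however similar to GFP, compare the yield and processing of Ost1 alone, the hybrid and the complete α-factor leader.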